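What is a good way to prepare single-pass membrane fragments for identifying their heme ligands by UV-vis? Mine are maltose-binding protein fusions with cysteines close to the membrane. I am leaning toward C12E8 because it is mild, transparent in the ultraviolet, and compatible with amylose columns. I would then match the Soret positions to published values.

Those conveniences say nothing about whether the ligands stay attached. Detergent can cost heme a thiolate without dislodging it, so matching one spectrum to the literature may undercount cysteines. Start with fresh Triton X-100, using 1% to dissolve the membranes and 0.1% thereafter, and take some of the same membranes through a second detergent. Compare buffer-corrected spectra before assigning anything. If just one shows the two-thiolate signature near 370 and 450 nm, use it for your mutants and report the disagreement. Triton is only a lightly supported default, so check each protein.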